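Skimming the malaria antibody work, I could have concluded that a dose too low to get protein-coated beads engulfed is useless. In fact, white cells take up live parasites at much lower doses. The crowded natural coat possibly helps, though handling differs too. What I take from this is that a simplified substitute can miss real activity.

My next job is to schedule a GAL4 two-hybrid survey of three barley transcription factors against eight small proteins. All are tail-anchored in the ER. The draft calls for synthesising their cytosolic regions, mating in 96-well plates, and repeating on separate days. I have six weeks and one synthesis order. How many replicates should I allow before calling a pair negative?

Every repeat would use the same reduced version of each protein. If reduction takes away something that supports binding, the error recurs each time, and agreement merely makes it convincing. The cytosolic regions are my beads, and the anchored proteins are my parasites. I could end up with a reproducibly empty grid that contains real partners. Adjusting a dose is no answer here, since the missing region may itself be the binding surface.

No number of those replicates would do. Anchored ER proteins can pair selectively in standard GAL4 strains, and the signal can vanish when an anchor goes. I'll order all eleven full-length, with native stops, and fuse GAL4 domains to their N-termini in both orientations. One extra reverse primer per gene gives me deletions to run alongside. I'll schedule three repeats of that design, including empty vectors and an unrelated tail-anchored ER control, and reserve the last weeks for split-ubiquitin tests of important pairs that stay negative.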